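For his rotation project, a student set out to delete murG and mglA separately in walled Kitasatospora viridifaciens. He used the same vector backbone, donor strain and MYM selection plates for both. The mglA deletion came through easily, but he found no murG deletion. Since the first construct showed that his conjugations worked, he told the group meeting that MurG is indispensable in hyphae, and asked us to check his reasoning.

His control shows that delivery works, but it cannot show that MYM permits recovery of a murG mutant. An mglA deletion is easy to obtain on MYM. A murG deletion can be unobtainable there, even though MglA can take over and the established mutant grows and sporulates normally on that same agar.

He should repeat the selection on L-phase medium (LPMA), which contains 20% sucrose, keeping MYM as a parallel arm. After about 20 hours at 30°C, he should overlay with apramycin at 50 µg/mL and nalidixic acid to remove the donor. Colonies may take a week, and the plates should be kept for two. Restreaking and screening for marker-resistant, backbone-sensitive colonies must also happen on LPMA, because murG is lost only at the second crossover.

These cells carry multiple chromosomes, so he needs sensitive PCR to exclude a remaining copy. Confirmed mutants should then go promptly to MYM for comparison with the parent after about seven days. Their growth on those plates will answer his question. Why LPMA helps remains unsettled.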